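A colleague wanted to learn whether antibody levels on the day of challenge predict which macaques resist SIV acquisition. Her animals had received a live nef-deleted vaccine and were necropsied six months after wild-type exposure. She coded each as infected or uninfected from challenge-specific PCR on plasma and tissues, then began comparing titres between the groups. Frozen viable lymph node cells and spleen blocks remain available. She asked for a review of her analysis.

Six months separate exposure from tissue collection, which is ample time for virus to enter and be suppressed. Her "uninfected" group may therefore mix animals that blocked infection with animals that controlled it. An antibody associated with control could then be mistaken for a predictor of resistance to acquisition.

She should settle the outcome labels first, using Nef as a marker because the vaccine lacks it. After confirming that the deletion is intact, she should stimulate mesenteric node cells with overlapping Nef peptides, omitting any fragment the vaccine retains. She should measure IFN-γ, TNF-α and IL-2 in CD4 and CD8 cells and subtract unstimulated values. Spleen should be stained for wild-type Nef and read blind.

The titre comparison then needs three groups: overt superinfection, reproducible traces without challenge viraemia, and no evidence of infection. The last requires valid negative assays and no anti-p27 boost. Otherwise negative animals with incomplete results remain indeterminate.

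The accuracy of these markers is unknown. She should include vaccinated, unchallenged controls and see whether her conclusion changes when the middle group is counted as infected or left out.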